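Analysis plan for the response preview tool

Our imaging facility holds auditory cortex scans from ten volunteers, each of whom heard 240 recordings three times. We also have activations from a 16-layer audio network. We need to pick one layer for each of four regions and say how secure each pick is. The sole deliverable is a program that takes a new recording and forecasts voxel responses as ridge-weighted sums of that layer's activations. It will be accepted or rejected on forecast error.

These data arise when the same sounds drive both voxels and network units, some of which carry features that no voxel follows. Regression can give those units little weight, whereas representational similarity analysis includes them unweighted. The two can therefore favor different layers, each reproducibly. That matters when a study claims that a region corresponds to a layer, and such a claim needs both metrics.

Our deliverable, however, is the ridge forecast itself. Its error defines the best layer, and a different winner under another metric would not change our choice. We will use regression alone.

We will set aside a fifth of the recordings, keeping repeats together. On the remainder, we will time-average activations and choose each region's layer and ridge penalties by cross-validation. We will bootstrap volunteers to see how often that layer wins, treating near ties as interchangeable. Finally, we will measure error once on the reserved recordings, alongside a spectrotemporal filterbank baseline. The documentation will list each selected layer as the best input for this forecaster.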